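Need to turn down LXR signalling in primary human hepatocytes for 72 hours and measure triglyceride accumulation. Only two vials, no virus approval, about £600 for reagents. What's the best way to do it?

I'd use the inverse agonist GSK2033, which needs no transfection and should fit your budget alongside a triglyceride kit and a few primers. SR9238 is a useful second compound because GSK2033 has off-target nuclear receptor activity, although its ester is likely to be hydrolysed quickly by hepatocytes.

Thaw one plateable vial onto collagen-coated 96-well plates at about 50,000 viable cells per well and let them settle overnight. Test 0.1, 1 and 3 µM with four wells each, keeping DMSO at 0.1% and replacing medium and drug daily, or twice daily if suppression fades.

Give the cells something to suppress. Use high glucose with 100 nM insulin, with and without 1 µM GW3965. Avoid heavy oleate loading, which can mask changes in lipogenesis.

Check SREBF1c, FASN and SCD by qPCR at 24 and 72 hours. At 72 hours, measure triglyceride with a sensitive enzymatic assay, subtract free glycerol and normalise to protein or DNA. Check viability in parallel wells, since dying cells can look like a success. Save the second vial to repeat the best conditions, remembering that vials from one lot represent one donor.

If you need genetic evidence, use siRNA against both NR1H3 and NR1H2, at about 20 nM total with RNAiMAX. It would take most of the budget and needs about 48 hours to work before your window starts.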